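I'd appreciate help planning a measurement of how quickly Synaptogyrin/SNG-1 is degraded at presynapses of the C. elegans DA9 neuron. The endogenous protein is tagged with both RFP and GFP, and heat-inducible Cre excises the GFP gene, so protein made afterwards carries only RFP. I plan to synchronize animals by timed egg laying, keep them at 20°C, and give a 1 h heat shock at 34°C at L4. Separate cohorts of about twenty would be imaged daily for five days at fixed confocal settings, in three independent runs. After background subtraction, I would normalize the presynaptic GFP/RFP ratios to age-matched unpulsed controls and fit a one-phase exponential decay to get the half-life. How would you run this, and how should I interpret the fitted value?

Your ratio reports the fraction of presynaptic SNG-1 that is old, so it falls both when green protein leaves and when red-only protein is added. Starting at L4 makes that important, because the animal and its DA9 synapses grow considerably into adulthood. Unpulsed controls cannot correct for this, since their new protein carries both colours and their ratio stays flat during growth. As a rough illustration, doubling the pool over three days would halve the ratio with no degradation at all. With a true half-life of three days, that growth rate would give an apparent 1.5 days. Even a 50% expansion matters on this timescale.

The heat shock also does more than induce Cre: it briefly disturbs translation and protein handling, which unpulsed animals escape. Excision and clearance of old mRNA then take time, letting green synthesis continue. These effects probably last hours, so they should be modest over five days if you fit after the initial shoulder. A heated control lacking Cre would reveal any lasting disturbance.

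Mounting can affect the labels too. Azide can acidify cells and dim GFP, so use levamisole and image promptly. With matched handling and fresh animals each day, neither this nor bleaching should contribute much.

As planned, expect the fit to give a replacement half-time that is shorter than the true removal half-life. I would pulse around day 2 of adulthood, once growth has slowed, and record total GFP and RFP summed over the whole presynaptic region. If total RFP is stable, the ratio fit is suitable. If you need L4, multiply each normalized ratio by the fold increase in total RFP before fitting, and check it against the decline in total GFP. Report the corrected value as a presynaptic clearance half-life, since protein may be transported away before being degraded.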